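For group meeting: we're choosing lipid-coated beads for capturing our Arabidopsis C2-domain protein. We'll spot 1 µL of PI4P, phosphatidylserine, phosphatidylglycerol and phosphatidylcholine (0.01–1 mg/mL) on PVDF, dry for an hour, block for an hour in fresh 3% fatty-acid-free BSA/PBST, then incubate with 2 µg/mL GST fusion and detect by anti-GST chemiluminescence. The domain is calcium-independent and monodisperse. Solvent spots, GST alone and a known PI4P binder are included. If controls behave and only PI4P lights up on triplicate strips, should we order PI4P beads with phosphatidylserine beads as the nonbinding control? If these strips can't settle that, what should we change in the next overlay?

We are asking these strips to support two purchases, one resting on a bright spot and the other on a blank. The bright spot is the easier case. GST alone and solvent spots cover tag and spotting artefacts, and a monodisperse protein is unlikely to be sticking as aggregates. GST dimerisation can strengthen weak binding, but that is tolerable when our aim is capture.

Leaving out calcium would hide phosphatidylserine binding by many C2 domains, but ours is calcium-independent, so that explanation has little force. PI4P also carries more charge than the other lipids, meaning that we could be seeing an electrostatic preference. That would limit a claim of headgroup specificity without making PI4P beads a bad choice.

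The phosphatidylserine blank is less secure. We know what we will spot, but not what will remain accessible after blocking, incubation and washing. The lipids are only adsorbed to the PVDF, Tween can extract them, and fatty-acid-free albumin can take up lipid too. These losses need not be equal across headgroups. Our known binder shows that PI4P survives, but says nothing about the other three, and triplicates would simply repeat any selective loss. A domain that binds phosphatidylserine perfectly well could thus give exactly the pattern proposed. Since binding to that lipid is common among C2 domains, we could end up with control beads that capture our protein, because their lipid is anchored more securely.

Which step could cost us accessible lipid before our domain has had any chance to bind? For a full hour the spots see only blocker, a step we could drop while still blocking the membrane, since BSA would outweigh our fusion 15,000-fold in a shared solution. That makes the order worth questioning, but it doesn't tell us which lipids would suffer. That part comes only from experimental findings on a few lipid and protein pairs. Pre-blocking tends to weaken overlay signals, and it can leave phosphatidylserine undetectable and phosphatidylglycerol faint while a phosphoinositide still shows. The cause is unsettled.

So we should not order on these strips. In the next overlay, we will place the dried membranes directly in fresh blocker with the fusion already mixed in, and compare them with pre-blocked strips at equal protein incubation time and exposure. A parallel strip probed with lactadherin C2, a calcium-independent phosphatidylserine binder, will show whether that lipid survives the washes. If our domain now lights up phosphatidylserine, we will choose a control lipid that stays blank in the combined format, perhaps phosphatidylcholine.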